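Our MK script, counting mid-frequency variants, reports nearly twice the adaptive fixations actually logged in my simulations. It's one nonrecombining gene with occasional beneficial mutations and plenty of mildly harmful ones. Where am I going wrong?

My best bet is that harmful mutations are hitchhiking to fixation. Without recombination, sweeps drag them to high frequency and fix them. Your mid-frequency window misses this relaxed constraint, so MK calls them adaptive.

1. Check that the script's nonsynonymous divergence matches all logged nonsynonymous fixations. If it is about double, you may be counting two branches but logging one, or including burn-in.
2. If they match, split the fixations by selection coefficient. Enough harmful ones to cover the gap points to hitchhiking.
3. Confirm by rerunning with free recombination, or with the harmful mutations made neutral, pooling counts across replicates. The overestimate should largely disappear.

If so, recount using every unfixed variant at or above 15 percent derived frequency, so the baseline better reflects harmful fixations. This can underestimate adaptation if competing beneficial mutations linger at high frequency, so compare both windows with your log. Report any remaining bias, or estimate adaptation by fitting simulations that include linkage.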